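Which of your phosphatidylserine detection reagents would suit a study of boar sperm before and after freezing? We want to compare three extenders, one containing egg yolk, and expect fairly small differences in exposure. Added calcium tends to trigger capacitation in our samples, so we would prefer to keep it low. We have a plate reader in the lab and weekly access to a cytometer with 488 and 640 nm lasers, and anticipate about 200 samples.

Fluorescent lactadherin is the best fit, because it binds PS without calcium and detects low exposure well. Annexin V typically needs around 2.5 mM calcium, and capacitation could itself alter PS exposure. Use the cytometer, since a plate reader cannot separate a small change in live sperm from the bright signal of dead ones.

1. Combine FITC-lactadherin with a far-red dead-cell stain, which needs little compensation with your lasers. Far-red lactadherin with SYBR-14 and propidium iodide is better if yolk particles overlap your sperm gate, as the DNA stains exclude them.
2. Wash all samples identically, for example twice at 500 g for five minutes, because yolk lipids can interfere with staining. Avoid density gradients, which select the healthier sperm.
3. Titrate lactadherin over roughly 10 to 100 nM, using a million sperm in 100 µl for 15 minutes in the dark.
4. Collect at least 10,000 live sperm and report the percentage that are PS-positive. Include extender-only blanks, single stains and snap-frozen sperm as a positive control.

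Split each ejaculate across all three extenders so that boar variation doesn't swamp the differences. Schedule fresh collections for cytometer days and read frozen samples at a fixed time after thawing. About 300 tests from one lot should cover samples, titration and controls.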